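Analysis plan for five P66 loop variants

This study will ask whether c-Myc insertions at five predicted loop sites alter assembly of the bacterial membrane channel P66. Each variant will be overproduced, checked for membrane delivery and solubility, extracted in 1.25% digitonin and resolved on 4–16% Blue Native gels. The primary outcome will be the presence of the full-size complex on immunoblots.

Every extract will be blotted in duplicate, using P66 antiserum (1:10,000) and anti-c-Myc (1:500), because in this system each antibody misses a mutant form that the other detects. Controls will be equally expressed untagged wild type and a P66-null strain. Channel function will be scored independently in bilayers and cells. A specific full-size band with either probe will establish some assembly, without excluding a partial defect. We will assign impaired assembly or stability when both probes show only smaller species and wild type assembles fully. Otherwise, we will simply list each antibody's bands.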